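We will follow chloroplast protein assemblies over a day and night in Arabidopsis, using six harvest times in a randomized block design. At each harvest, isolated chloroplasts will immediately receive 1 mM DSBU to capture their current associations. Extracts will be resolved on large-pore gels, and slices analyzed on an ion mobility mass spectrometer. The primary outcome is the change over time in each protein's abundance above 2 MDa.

Conventional profiling uses digitonin, which would leave much of this cross-linked material unextracted at every harvest. Substituting dodecyl maltoside would mostly recover complexes below our range. We will therefore solubilize all samples in 1% SDS for 20 minutes at room temperature, relying on the DSBU bridges to retain associations. Cleared extracts will run without Coomassie, using cathode buffer containing 0.1% SDS. Time points will be compared by iBAQ summed over slices above an apparent 2 MDa. Because support for this approach is limited, we will first verify recovery and include a DSBU-free SDS control.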